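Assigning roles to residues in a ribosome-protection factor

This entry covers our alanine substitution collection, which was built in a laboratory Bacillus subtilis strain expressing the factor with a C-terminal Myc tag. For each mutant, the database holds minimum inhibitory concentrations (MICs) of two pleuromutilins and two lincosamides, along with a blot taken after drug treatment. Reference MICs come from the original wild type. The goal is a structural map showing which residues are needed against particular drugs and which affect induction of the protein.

Establish what the Myc tag costs before assigning any residue. Each mutant differs from wild type by both a substitution and a tag. The tag alone may be harmless on one drug and cost eightfold on its analogue, making an innocent residue look drug-specific.

1. Assay wild type, the unmutated Myc strain and the null strain together on all four drugs. A shared binding site does not let one drug stand in for another. How often analogues diverge is unknown, so check each.

2. Use doubling concentrations from the null's MIC to twice the wild type's. To economise, centre the Myc strain's range near a quarter of the wild-type MIC and go down to 1/32 or lower, since tagging is expected to leave resistance equal or reduced.

3. Record tag cost as wild-type MIC/Myc MIC and retained protection as Myc MIC/null MIC. A lone twofold difference needs repeating because it falls within ordinary assay variation.

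4. Accept partial loss for induction work if protection remains clear on every drug. Around eightfold is a working guide that has not been validated. Redesign the tag if the strain is close to the null, or if the map must describe native activity.

5. Calculate each substitution's effect as unmutated Myc MIC/mutant MIC, measured in the same run. This step matters most to the map, because a wild-type reference charges the tag's cost to the residue. Publish that cost separately for each drug.

6. Base blot exposures on the Myc strain's MICs, adding lower doses for sensitive mutants, and follow growth at every dose. A quarter of the wild-type MIC may already arrest these cultures. An inactive mutant can also look overinduced at a low dose and uninducible at a higher one, so a single blot cannot classify it.

7. Measure transcripts in wild type before describing native dose dependence, because the tag may have moved the response curve.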